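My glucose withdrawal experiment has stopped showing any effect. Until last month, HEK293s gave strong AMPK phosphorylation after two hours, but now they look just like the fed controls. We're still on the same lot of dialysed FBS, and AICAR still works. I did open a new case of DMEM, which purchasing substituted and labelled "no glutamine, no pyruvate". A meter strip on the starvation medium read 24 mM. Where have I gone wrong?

The substituted DMEM is almost certainly high glucose. That formulation contains 25 mM (4.5 g/L), which matches your reading, and "no glutamine, no pyruvate" says nothing about glucose. Your cells haven't been starved, and the AICAR response shows that the pathway and your detection still work.

Confirm by looking up the catalogue number on the bottle or testing a strip on unsupplemented medium. In the unlikely event that the base is glucose-free, test your supplements and remake the starvation medium.

For the next run:

- Order DMEM that explicitly says "no glucose", or borrow a bottle. Match glutamine and pyruvate to your old recipe, typically 4 mM glutamine and no pyruvate, since both can affect the response.
- Add your usual dialysed FBS, then split the batch and add glucose back to one half for the fed controls. The starvation half should read below the meter's range.
- Rinse the cells twice with warm glucose-free medium, gently because HEK293s lift easily. Give the fed controls the same handling with their own medium, and repeat your two-hour treatment with AICAR alongside.

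Flag the withdrawal experiments run since you opened the case as unstarved, and ask purchasing to mark this item "no substitutions". The remaining bottles are fine for routine culture once you add glutamine, plus pyruvate if you normally use it.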